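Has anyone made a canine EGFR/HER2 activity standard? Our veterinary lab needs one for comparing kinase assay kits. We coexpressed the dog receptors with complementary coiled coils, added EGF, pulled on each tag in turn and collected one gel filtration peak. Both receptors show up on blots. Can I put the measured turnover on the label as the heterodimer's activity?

Measure the batch's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry first. Even tethered, doubly selected, sized material can be about half EGFR homodimer and still blot for both receptors.

If those are your only dimers, the heterodimer proportion is f = 2/(R + 1). Assay dog EGFR homodimers alongside. Assuming independent activity, label the standard with [k_batch − (1 − f) × k_EGFR]/f, using rates per dimer.

Replacing human EGFR's dimerization arm breaks homodimers while keeping HER2 binding and phosphorylation. That offers a cross-check, but verify the dog variant's selectivity and composition yourself.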